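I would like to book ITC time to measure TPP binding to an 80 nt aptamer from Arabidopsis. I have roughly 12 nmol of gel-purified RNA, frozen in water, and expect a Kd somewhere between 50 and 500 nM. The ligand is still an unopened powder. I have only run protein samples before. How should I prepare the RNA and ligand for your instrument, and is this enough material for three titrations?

Yes, narrowly, with a 200 µL cell. Three 300 µL loads at 10 µM use 9 nmol and suit your Kd range. A 1.4 mL cell would allow only about one run, so confirm the model with the facility.

Heat the RNA in water at 90 °C for two minutes, chill, and bring to 50 mM HEPES pH 7.5, 100 mM KCl and 5 mM magnesium chloride. Fold at 37 °C for 20 minutes, dialyse overnight and remeasure the concentration.

Dissolve TPP fresh in that dialysate, dilute to 100 to 120 µM and check the pH, since mismatches generate heat. Try nineteen 2 µL injections at 25 °C, plus a TPP-into-buffer blank.

Ask for a thorough cell and syringe clean beforehand, as protein samples can leave RNase behind.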